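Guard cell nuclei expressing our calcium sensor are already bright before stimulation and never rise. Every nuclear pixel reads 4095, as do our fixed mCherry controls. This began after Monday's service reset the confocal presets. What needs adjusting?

Turn down the detector gain and laser power. A reading of 4095 is the ceiling of a 12-bit image, so the signal is saturated and any rise is invisible. Fixed mCherry cannot respond to calcium, which points to the reset settings rather than your plants.

The quickest fix is to open a good raw file from before Monday and use the software's reuse or apply settings function. Check laser power, gain, pinhole, detector mode and emission window against its metadata. If you have no such file, or it still saturates because the service improved laser output, set it up by hand.

1. Put on the fixed mCherry slide and switch on the range indicator. Changing display brightness will not help.
2. Set digital gain to 1, make sure line or frame accumulation is off, and return the pinhole to your usual size, typically 1 to 2 Airy units.
3. Lower the laser to around 0.5 to 2% as a starting point, then reduce detector gain until no nuclear pixels saturate. On a conventional PMT, 600 to 750 V is a reasonable range. Set the offset so that background sits just above zero.
4. Move to a rested live sample and adjust until resting nuclei read about 500 to 800, leaving room for a fivefold rise. Set each channel separately if you use more than one.
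5. Record a baseline, then add ice-cold buffer or 10 mM CaCl₂. Check that the signal rises and the brightest peaks stay below about 3500.

If the slide still reads 4095 at minimal settings, take a frame with the lasers off. A high reading then suggests an offset, stray light or detector problem, which is worth a call to the engineer.

The saturated recordings will need repeating, because clipped values cannot be recovered. Save the working settings under your own name, and note the mCherry slide's intensity as a quick check after future services.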